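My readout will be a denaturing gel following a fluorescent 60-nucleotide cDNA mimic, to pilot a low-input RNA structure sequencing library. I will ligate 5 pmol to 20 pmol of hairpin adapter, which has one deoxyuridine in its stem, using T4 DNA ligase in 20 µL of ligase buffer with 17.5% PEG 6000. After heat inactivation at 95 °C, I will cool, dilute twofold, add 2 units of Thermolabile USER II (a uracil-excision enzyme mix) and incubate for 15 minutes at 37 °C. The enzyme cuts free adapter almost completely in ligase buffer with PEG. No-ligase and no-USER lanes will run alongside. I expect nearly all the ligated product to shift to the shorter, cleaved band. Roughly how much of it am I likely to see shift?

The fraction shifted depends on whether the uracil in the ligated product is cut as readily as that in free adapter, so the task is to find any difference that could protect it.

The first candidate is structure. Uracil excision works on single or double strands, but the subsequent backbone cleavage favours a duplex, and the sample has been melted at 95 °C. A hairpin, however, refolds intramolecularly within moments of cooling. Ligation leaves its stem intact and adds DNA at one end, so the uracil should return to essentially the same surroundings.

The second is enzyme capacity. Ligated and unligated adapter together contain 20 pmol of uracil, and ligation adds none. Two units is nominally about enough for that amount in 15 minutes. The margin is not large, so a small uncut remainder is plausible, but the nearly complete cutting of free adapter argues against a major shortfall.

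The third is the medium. Here the issue is whether the free-adapter test reproduces what the enzyme will actually enter. It contained buffer and PEG, whereas the real sample also contains ligase and cDNA, has undergone ligation, and has been heated to 95 °C with everything present. Dilution removes none of those components. The test therefore clears two ingredients and leaves the finished mixture untested.

That gap does not itself predict failure, and the outcome cannot be calculated. It is an empirical matter that Thermolabile USER II tends to work poorly when added directly to a heat-inactivated T4 ligase and PEG reaction, cutting only around a tenth of the ligated product. Most of the same product is cut after purification into fresh buffer. The evidence is limited to model oligonucleotides, and the cause is unknown.

The expectation as written is therefore a faint cleaved band, with most product remaining full length. The ligation should be purified on a silica column that retains short single strands, eluted in 16 µL of water, and given 2 µL of 10× CutSmart buffer and 2 µL of USER II at 1 U/µL for 15 minutes at 37 °C. Digesting one unpurified aliquot alongside, with its own no-USER lane, will show how much the cleanup matters.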